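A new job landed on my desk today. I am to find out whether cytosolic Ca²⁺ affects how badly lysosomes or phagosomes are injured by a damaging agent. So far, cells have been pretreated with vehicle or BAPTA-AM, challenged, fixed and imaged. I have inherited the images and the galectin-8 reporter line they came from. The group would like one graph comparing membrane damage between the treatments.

Before counting anything, I need to ask whether the treatment affects the reporter. Galectin-8 needs no Ca²⁺ to bind glycans, but its recruitment in cells can require local Ca²⁺ leakage. BAPTA-AM could wipe out the puncta with damage unchanged or worse. Bright vehicle controls would not reveal that, and no normalisation would repair it.

My main decision, then, is to measure damage with galectin-3, whose recruitment survives chelation. LC3 and ALG-2 are also vulnerable to BAPTA-AM, and CHMP4B marks too few compartments to be more than support.

1. I will set up vehicle, BAPTA-AM and equimolar EGTA-AM, each injured and uninjured. EGTA-AM is slower and should spare fast, local signals.
2. I will immunostain the reporter cells for endogenous galectin-3 and an organelle marker.
3. I will pilot dose and timing until vehicle cells show a clear galectin-3 response below saturation.
4. I will segment every channel on its own, then count galectin-3-only, galectin-8-only and double-positive compartments. Searching within galectin-8 masks would bring the bias back.
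5. I will define D as all galectin-3-positive compartments per cell, switching to their fraction of total compartments if organelle numbers vary. The graph will show ΔD = mean D(injured) − mean D(uninjured) for each arm, paired by independent experiment.
6. I will plot galectin-8 separately, including the share of galectin-3-positive compartments that carry it. I will not pool the markers.

If galectin-8 drops while galectin-3 holds or climbs, I will suspect failed recruitment. A climb could mean more injury or poorer repair. If both drop, I will confirm protection by release of preloaded dextran, since LysoTracker also responds to pH. Dextran will also cover small lesions, which galectin-3 can miss.

The dependence is known from immunostained macrophage phagosomes, its mechanism is unclear, and off-target effects are possible. It is not established for chemical damage or overexpressed reporters, so my co-stain must test it here.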